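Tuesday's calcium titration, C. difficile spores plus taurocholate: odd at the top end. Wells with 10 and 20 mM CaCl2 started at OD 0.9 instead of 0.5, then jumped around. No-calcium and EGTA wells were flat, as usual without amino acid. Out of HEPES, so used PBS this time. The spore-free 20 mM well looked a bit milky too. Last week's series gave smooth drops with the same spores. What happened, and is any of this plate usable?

You almost certainly precipitated calcium phosphate. PBS contains about 10 mM phosphate, and the particles scatter light, raising the starting OD and making it jump as they clump and settle. The milky spore-free well shows that the spores aren't responsible.

I wouldn't use this plate for the titration. Precipitation can occur at around 1 mM calcium or below, so even clear wells may have had less free calcium than intended, and it can lower the pH too. Subtracting blanks won't correct either problem. The no-calcium and EGTA wells are valid negative controls in PBS, and any smooth drops at low calcium are qualitative evidence only.

Repeat with the same spores in HEPES, or use 50 mM MOPS or Tris with your usual NaCl and pH. Set the pH at assay temperature, particularly for Tris, and avoid phosphate, bicarbonate and citrate. If the spores or taurocholate stock are now in PBS, wash the spores three times and remake the stock.

Before adding spores, incubate buffer with taurocholate and 20 mM CaCl2 for the length of a run. It should stay clear, and if it doesn't, suspect impurities in the taurocholate. Include a spore-free blank at each calcium concentration, and if you change buffer, rerun the whole series rather than pooling it with last week's.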